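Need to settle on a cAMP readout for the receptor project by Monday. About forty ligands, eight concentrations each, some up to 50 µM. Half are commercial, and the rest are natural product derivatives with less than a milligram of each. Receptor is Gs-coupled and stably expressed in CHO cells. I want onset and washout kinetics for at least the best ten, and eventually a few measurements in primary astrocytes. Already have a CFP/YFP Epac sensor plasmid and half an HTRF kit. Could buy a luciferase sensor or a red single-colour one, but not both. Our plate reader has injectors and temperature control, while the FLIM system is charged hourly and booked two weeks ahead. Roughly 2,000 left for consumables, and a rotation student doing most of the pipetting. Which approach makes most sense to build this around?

I'd buy the luciferase sensor, such as GloSensor 22F, and build this around the plate reader. It gives you dose responses and onset kinetics from the same wells, with simple pipetting. It also needs no excitation light, which matters because natural product derivatives at 50 µM can fluoresce enough to distort a CFP/YFP ratio. Get a quote for the plasmid and substrate before Monday, as they will be your main costs.

Forty ligands at eight concentrations in triplicate is 960 wells, or about four white 384-well plates per run with controls. Transfect in bulk, plate overnight, and equilibrate with substrate for two hours in CO2-independent medium. Hold the temperature steady at around 25 °C, since the signal is lower at 37 °C. Read a baseline, add ligands by multichannel and follow for 30 minutes. Match DMSO at 0.5% or less, and put vehicle, a reference agonist and 10 µM forskolin on every plate. Leave out IBMX, which distorts kinetics.

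Material should be ample: 0.5 mg at 500 Da makes 100 µL of 10 mM stock, and each run needs only a few microlitres. Some natural products inhibit luciferase or absorb its light, so counterscreen in parental CHO cells carrying the sensor, with and without forskolin. Use the remaining HTRF kit to confirm the best hits.

For the top ten, use the injectors for onset, checking their dead volume before loading anything scarce. Washout is crude in plates, so use your Epac sensor with perfusion on a widefield microscope with CFP/YFP detection, checking each ligand on sensor-free cells first. That also suits the astrocytes, where a few transfected cells are enough. Book FLIM only if you have no ratio imaging available.

The red sensor would be the better purchase only if imaging fluorescent ligands in single cells became the priority. If the luciferase quote is too high, try Epac in the plate reader with compound-only blanks.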